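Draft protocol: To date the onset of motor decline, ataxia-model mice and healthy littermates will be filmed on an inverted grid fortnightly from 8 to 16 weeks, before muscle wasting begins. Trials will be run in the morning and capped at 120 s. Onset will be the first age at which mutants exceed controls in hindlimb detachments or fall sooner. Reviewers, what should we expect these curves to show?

Comments: The onset rule presumes that an insecure-looking posture becomes commoner as ability fades. Yet postures that use up a safety margin probably vanish when that margin shrinks. Mutants losing coordination may therefore detach less than controls, while remaining strong enough to hang. Neither criterion would trigger, and you would date onset too late or miss it.

Forelimb-only hanging can indicate better function. Ataxic mice instead hold on with their hindpaws and make short pauses, with little change in latency. The time course is not established, so treat declining releases as a prediction to test. Revise as follows.

1. Count hindlimb releases blind, separately from errors, and look for a deficit in mutants.
2. Count pauses and sum their duration, reading more as worse. They average under 3 s, so pilot a 1 s minimum.
3. Report latency and the number reaching the cap. If hang times differ, divide scores by time hanging.
4. Check both measures against beam walking within each genotype before using them to define onset.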